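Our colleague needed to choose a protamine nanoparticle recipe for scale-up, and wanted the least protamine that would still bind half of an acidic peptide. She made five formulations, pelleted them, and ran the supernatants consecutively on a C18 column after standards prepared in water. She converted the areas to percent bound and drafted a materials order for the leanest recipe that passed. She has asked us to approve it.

The order should wait. Where protamine is scarce, as in her standards and leanest formulations, acidic peptide can be held back and released into the following run, even with a harsher gradient. Recipes could therefore land on the wrong side of her cutoff.

She should remeasure with 75 µg/mL protamine added to every calibrant and particle-free supernatant, provided they stay clear and the peaks separate. Support for that level is limited, so a protamine blank after her strongest calibrant must be essentially free of peptide. She can then choose from the recalculated values.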